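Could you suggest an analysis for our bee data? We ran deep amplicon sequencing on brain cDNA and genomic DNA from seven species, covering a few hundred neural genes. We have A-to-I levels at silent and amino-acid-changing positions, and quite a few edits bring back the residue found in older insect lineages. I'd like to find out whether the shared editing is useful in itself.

Keep those restoring edits, since ancestry shows only that G was once tolerated. Call ancestral editing without the tested species. Count recoding and silent sites above 10% (N, S) and below 5% (Nw, Sw). If editability is worthless and weak sites prefer A, at most NA = S × Nw/Sw strong sites prefer A. Expect at least NA × RN + (N − NA) × RS changes to G, using background nonsynonymous (RN) and synonymous (RS) rates. A significant shortfall supports collective benefit. Cephalopod findings conflict, so vary your species set and ancestral calling rule separately.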